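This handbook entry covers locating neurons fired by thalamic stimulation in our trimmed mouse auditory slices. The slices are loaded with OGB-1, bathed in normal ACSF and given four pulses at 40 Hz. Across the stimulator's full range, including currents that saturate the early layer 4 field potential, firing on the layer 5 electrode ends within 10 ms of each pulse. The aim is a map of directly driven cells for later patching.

1. Keep normal ACSF. High-divalent solution is needed when recurrent bursts (UP states) start at lower currents than direct spikes. These slices show no sustained firing at any current, so extra divalents would only risk hiding responders.
2. Use a current giving a strong, stable early field potential, because weak input misses targets.
3. Average at least nine trials to reduce noise, and count cells exceeding three baseline standard deviations in ΔF/F.
4. Verify latency and jitter by patching, since imaging is slow. Finish with CNQX plus APV to reveal antidromic cells.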